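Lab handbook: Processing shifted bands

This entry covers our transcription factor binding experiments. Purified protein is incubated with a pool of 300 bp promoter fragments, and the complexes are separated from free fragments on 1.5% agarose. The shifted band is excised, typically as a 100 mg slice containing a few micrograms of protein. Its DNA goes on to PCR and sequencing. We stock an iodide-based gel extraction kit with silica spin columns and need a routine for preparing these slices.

The material going forward is DNA, even though the band also contains protein. When protein is the product, melting agarose in iodide without a thiol can leave it stuck on silica, possibly through oxidative crosslinking, and about 1% DTT is added before heating. DNA has no thiols to protect and elutes readily, so use the kit as supplied.

1. Trim the slice under blue light, because excess agarose consumes buffer and ultraviolet light damages the template.
2. Add the specified volume of binding solution and warm until the gel dissolves. The concentrated salt separates the complexes and promotes DNA binding.
3. Spin the solution through the column to capture the fragments.
4. Apply the kit's ethanol-containing wash, which removes salt while DNA stays bound.
5. Spin the empty column once more, since residual ethanol can inhibit PCR.
6. Elute with the kit's Tris buffer or water, because low salt releases DNA.
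7. Measure the DNA concentration to choose the PCR input. Any protein left on the membrane is discarded with the column.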